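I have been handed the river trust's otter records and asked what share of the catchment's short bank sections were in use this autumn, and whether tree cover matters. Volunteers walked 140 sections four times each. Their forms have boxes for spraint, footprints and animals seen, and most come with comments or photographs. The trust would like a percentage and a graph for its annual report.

A quick answer built on any ticked box would probably overstate otter use and could flatten the tree effect. Weathered spraint can pass for recent, and a swimming mink can pass for an otter. An ordinary occupancy model accepts each such mistake as proof.

I need to judge individual records, under rules written beforehand. A clear photograph of an otter in the section is unambiguous, while a glimpsed head is ambiguous. Wet, unmistakable spraint might also confirm use, while spraint merely labeled recent cannot.

Each section gets a state z ~ Bernoulli(ψ), with logit(ψ) depending on tree cover. On each walk, sign s is recorded with probability z·p_s + (1−z)·f_s, so spraint, prints and sightings each have their own true rate p and false rate f. Unambiguous records have f = 0, and the sections they confirm make the rates separable.

I will fit this by MCMC and check each sign against posterior simulations. My spraint rule is only a judgment, so I will refit with photographed animals as the sole confirmation and see whether the conclusions move.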